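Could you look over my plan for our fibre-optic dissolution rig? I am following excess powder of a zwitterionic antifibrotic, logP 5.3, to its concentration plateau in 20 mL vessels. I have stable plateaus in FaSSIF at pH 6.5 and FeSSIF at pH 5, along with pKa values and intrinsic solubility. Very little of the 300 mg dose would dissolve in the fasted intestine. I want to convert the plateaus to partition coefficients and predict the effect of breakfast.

Converting those plateaus directly could make fasted absorption look too good and breakfast look too unimportant. Your media contain no oleic acid, which can lower fasted solubility about twofold for such a compound and shift fed solubility severalfold in either direction, depending on pH.

Run standard and supplemented vessels side by side. Supplement FaSSIF with 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, and FeSSIF with 6.5 and 0.72 mg/mL respectively. Collect fasted plateaus at pH 6.5 and fed plateaus at pH 5, 6.5 and 7. Calibrate the probes in each medium, since lipids scatter light, and record final pH.

Then fit S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), where B is molar bile salt, S0 and Si are neutral and ionized aqueous solubilities, and Kn and Ki are their coefficients. Fit once per pair, starting from fasted pH 6.5 and fed pH 5. The equation cannot distinguish lipid compositions, so pooling would blur the difference.

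Simulate with both sets. Experience with this effect is limited, so favour the supplemented set only provisionally until you can compare it with fasted human exposure.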